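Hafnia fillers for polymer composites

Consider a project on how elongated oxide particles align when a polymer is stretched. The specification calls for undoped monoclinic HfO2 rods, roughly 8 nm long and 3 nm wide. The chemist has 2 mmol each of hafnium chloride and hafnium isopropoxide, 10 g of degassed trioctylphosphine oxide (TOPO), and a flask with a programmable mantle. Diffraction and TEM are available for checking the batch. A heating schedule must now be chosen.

The usual first choice is to combine the reagents at a moderate temperature and heat them together, and here that choice is correct.

A gradual ramp causes trouble when the goal is tetragonal hafnia. Nuclei are thought to form between 200 and 340 °C and lengthen into monoclinic rods, so tetragonal dots require tipping the premixed solids into TOPO already at 340–390 °C. This specification, however, asks for monoclinic rods. Adding the solids to fully heated solvent would sacrifice both the required phase and the elongated shape.

The ordinary procedure therefore applies. Weigh the precursors in a glovebox and add them to the TOPO at 180 °C under argon, with the apparatus vented into a hood. Stir while raising the temperature by 5 °C per minute to 340 °C, and hold it there for two hours. Let the mixture cool to about 80 °C before washing with acetone.

Confirm the monoclinic phase by diffraction and size a few hundred particles by TEM. An aspect ratio between about 2 and 3 is expected.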